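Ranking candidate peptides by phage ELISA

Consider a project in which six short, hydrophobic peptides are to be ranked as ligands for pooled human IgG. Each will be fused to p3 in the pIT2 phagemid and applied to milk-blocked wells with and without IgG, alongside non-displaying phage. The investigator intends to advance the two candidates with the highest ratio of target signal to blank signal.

This ratio can undervalue a selective peptide, because the vector's 27-residue His/myc linker can contribute to binding in milk-only wells. A three-alanine spacer reduces that background while sparing target binding, although the evidence covers a single IgG-binding peptide and does not separate linker length from tag effects.

When a candidate's blank is well above that of non-displaying phage, delete its linker by inverse PCR, leaving three alanines before p3. Retest on both surfaces with an anti-phage antibody, since the tags are lost. Rank that candidate only after the retest.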